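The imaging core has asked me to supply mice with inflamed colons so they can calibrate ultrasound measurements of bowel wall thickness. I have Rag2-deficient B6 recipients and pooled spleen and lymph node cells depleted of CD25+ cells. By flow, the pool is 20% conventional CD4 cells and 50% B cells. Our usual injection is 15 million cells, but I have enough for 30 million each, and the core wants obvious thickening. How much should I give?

I should stay at 15 million, which delivers 3 million conventional CD4 cells (total viable cells × 0.20). Doubling keeps the proportions but could prevent colitis. About 6 million conventional cells, alongside 10 million or more B cells and the CD25−Foxp3+ cells that escape depletion, can rebuild regulatory T cells after transfer. Purified CD4 cells still cause disease at that dose, but my mixture would supply all three ingredients. These numbers rest on limited evidence from spleen cells, so I'll pilot any increase beside our usual dose and compare day 28 histology.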